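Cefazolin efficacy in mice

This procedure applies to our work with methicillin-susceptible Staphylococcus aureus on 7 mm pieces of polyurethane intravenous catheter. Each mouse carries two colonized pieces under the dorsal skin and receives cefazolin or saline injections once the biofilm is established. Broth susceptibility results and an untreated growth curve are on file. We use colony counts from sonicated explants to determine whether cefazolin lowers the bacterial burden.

1. Bisect each piece lengthwise before inoculation. Unopened tubes lack flow and collect plugs of tissue and immune cells, which can protect bacteria and mask cefazolin's activity.
2. Implant all pieces, including controls, with the trough facing downward. This puts the biofilm against tissue that supplies the drug.
3. Confirm their position before suturing, since an overturned piece loses that contact.
4. Include some unopened tubes in your pilot if you need to know how much splitting helps, because the evidence on that is thin.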